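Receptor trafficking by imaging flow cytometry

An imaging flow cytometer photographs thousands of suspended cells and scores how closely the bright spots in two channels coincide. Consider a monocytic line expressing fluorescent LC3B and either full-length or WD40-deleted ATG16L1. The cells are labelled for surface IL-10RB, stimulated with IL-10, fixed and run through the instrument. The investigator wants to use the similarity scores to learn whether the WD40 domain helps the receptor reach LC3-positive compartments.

Pretreat both lines with bafilomycin A1, starting with 75–100 nM for one to two hours, and keep it present during labelling and 30 minutes of IL-10. Ligand alone leaves overlap near background, probably because encounters are fleeting, and photographing more cells does not lengthen them. Slowing turnover lets overlap accumulate and exposes its WD40 dependence. Although bafilomycin blocks V-ATPase-driven LC3 lipidation, which also needs this domain, it does not abolish the IL-10RB readout. Evidence is limited, so confirm that the lines separate on your instrument, and include drug-only samples.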